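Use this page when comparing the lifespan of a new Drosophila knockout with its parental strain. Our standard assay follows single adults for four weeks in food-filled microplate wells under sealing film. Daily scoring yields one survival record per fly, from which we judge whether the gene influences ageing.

1. **Reserve three transfer sessions a week, 2–3 days apart.** This matters most. Although the food would last longer, accumulating condensation appears to kill susceptible strains, imitating a genetic effect on ageing.
2. **Choose 96-well plates.** Wider wells bring no survival benefit and can be worse for elderly flies.
3. **Add about 170 µL of food, and let it cool and surface-dry.** Sealing it warm traps extra moisture.
4. **Slit a cross above each well.** You can then aspirate flies to matching wells without repeated anesthesia.
5. **Run the fans and light plates evenly.** Cool spots encourage droplets.
6. **Record droplets, stuck flies and daily mortality.** Mortality is deaths divided by the day's starting population. Repeated peaks just before replacement suggest that the plates are responsible.
7. **Validate any longer interval for all four weeks.** Tolerance is known for few strains and may decline with age. Test both schedules on replicate plates for each genotype and sex, including vials because even frequent changes may leave lifespan shortened. Give everyone the schedule the most sensitive group requires.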